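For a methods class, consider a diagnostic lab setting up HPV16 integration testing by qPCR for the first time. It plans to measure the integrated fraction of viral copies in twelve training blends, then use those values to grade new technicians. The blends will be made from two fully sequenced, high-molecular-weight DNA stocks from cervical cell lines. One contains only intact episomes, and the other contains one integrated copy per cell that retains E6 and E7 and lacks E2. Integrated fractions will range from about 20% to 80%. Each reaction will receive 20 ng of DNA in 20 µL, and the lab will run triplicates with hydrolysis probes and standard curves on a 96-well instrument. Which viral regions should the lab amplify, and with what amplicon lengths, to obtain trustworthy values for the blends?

The natural design compares E2, present only in your episomes, with E6, present in both forms. The integrated fraction is then one minus the E2/E6 copy ratio.

Several familiar objections do not apply to these stocks. Integrants that retain E2 would be missed, but yours lacks it. Variants under primers and the exact deletion boundaries can be read from your sequences. Fragmentation would penalize the longer amplicon, but your DNA is of high molecular weight. Template is also adequate: at about 6.6 pg per diploid cell, 20,000 pg divided by 6.6 is roughly 3,000 cell equivalents, although aneuploidy will lower that somewhat.

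Intact DNA does raise a different possibility. Supercoiled circles reanneal readily and can amplify poorly in the first cycles, so episomes might be undercounted relative to integrated copies. Because both targets would be affected together, pure episomal DNA could still give a perfect ratio. If only half the episomes registered, an equal blend would give an E2/E6 ratio of 25/(25 + 50), or one third, and read as 67% integrated despite tight triplicates. I cannot tell whether this happens in your stocks, but opening the circles is cheap.

Small calibration differences between the assays also matter, especially at the low end. At 20% integration the true ratio is 0.80, and overestimating it by 10% gives 0.80 × 1.10 = 0.88, or an apparent 12% integration.

I would amplify one region of E6 that is identical in both stocks and one region of E2 lying wholly within the deletion, with closely matched amplicons of about 80–100 bp. I would add two precautions. Digest both stocks before blending with a restriction enzyme that your sequences show cuts the episome but neither amplicon. Then build both standard curves from the same dilution series of the digested episomal stock, where E2 and E6 are necessarily equal in number.

I am confident in the regions and lengths, and I expect values close to the true fractions, with uncertainty of several percentage points that will be greatest near 20%.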